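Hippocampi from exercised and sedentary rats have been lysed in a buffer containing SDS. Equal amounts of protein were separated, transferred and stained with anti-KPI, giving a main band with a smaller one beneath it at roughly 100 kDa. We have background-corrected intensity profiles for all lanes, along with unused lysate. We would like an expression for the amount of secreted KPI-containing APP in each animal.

Secreted forms contribute signal S, and overlapping full-length APP contributes F, so the upper band is U = S + F. Human cortex can also show a 100 kDa signal, X, unrecognised by sAPPα or sAPPβ antibodies and possibly representing immature APP or APLP2. If rats share it, summing gives S + F + X.

Check by co-probing with rat-reactive cleavage-specific antibodies. Integrating only the KPI band aligned with their upper bands removes X, leaving pooled APP-KPI. One measurement cannot determine both S and F, so estimate secreted forms from those antibodies' upper bands instead.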